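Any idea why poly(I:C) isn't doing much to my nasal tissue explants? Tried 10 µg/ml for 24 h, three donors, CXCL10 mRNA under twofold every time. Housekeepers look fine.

Most likely too little poly(I:C) is reaching responsive cells. A dose of 10 µg/ml works on monolayers, but mucus and an intact epithelium make tissue harder to stimulate. Gently rinse off the mucus, cut pieces to 2 to 3 mm, and try 50 to 100 µg/ml of the high molecular weight form. Stimulate in little or no serum, since serum nucleases degrade it.

Next I'd suspect the stock. Use a fresh aliquot, annealed as the supplier directs (typically 65 to 70 °C for ten minutes in saline, then cooled slowly), and test it on a known responder such as BEAS-2B.

Your untreated tissue may also be switched on already, through cutting or donor inflammation, which compresses the fold change. Compare its CXCL10 with a piece preserved at collection. If culture has raised it, rest the explants overnight and change the medium before dosing.

Steroids could be damping the response too, so check donors' sprays and preoperative prescriptions, and omit hydrocortisone from the medium during the rest and stimulation. Timing alone is less likely, as CXCL10 is usually still raised at 24 hours.

For the next donor, I'd run vehicle, 10 and 100 µg/ml poly(I:C), and 1,000 U/ml interferon beta, harvesting at 6 and 24 hours with three pieces per condition. If tissue is scarce, drop the low dose. Measure IFIT1 and early IFNB1 alongside CXCL10, using DNase-treated RNA because IFNB1 has no introns. Keep the supernatants for a CXCL10 ELISA, which can catch a response whose mRNA peak you missed.

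If interferon works and a proven poly(I:C) stock doesn't, the problem is uptake or sensing, so try 1 to 2 µg/ml with a transfection reagent, bearing in mind that this brings in MDA5 and RIG-I. If both fail, check the epithelium by H&E, since surviving stroma can keep housekeepers looking normal. Should the tissue prove to be deteriorating, cultured primary nasal epithelial cells are the more dependable fallback.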